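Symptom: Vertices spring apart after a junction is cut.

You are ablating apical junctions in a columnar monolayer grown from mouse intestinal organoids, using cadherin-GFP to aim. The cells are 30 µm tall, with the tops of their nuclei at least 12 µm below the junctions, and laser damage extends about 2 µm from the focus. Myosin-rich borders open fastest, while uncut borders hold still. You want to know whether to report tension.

Diagnosis: This is ordinary recoil, and it indicates tension. Opening is suspect in thin, overlapping epithelia, where a nucleus can sit directly under the target and a hit is associated with outward movement. Your nuclei lie about 10 µm beyond the reach of the damage, so that explanation does not apply.

Action: Keep aiming with the junction marker. Track the two vertices, divide their initial gain in separation by the elapsed time, and compare these speeds between borders. Faster recoil indicates greater tension, provided that viscous resistance is similar.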